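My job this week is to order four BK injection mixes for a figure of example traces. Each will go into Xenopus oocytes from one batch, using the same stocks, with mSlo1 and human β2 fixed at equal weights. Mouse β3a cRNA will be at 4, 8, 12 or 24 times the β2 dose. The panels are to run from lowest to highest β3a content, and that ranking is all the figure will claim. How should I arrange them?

I should sort the mixes by injected β3a, which gives 1:4, 1:8, 1:12 and 1:24. Over this range, with β2 fixed, more β3a cRNA produces more β3a-like currents.

I do remember that these amounts can mislead. Mouse β3a fills channels well as the only β subunit, but in oocytes that also have human β2 it gets much less than its injected share, with β2 ahead by something like sixfold per unit of cRNA. If I were quoting subunit percentages or comparing assembly models, I would need the effective β2 fraction, p = sQ2/(sQ2 + Q3). There Q2 and Q3 are the β2 and β3a doses, and the advantage s is fitted jointly across the mixes.

This figure claims only an order. With Q2 fixed, raising Q3 lowers p for any positive s. Fitting s would put numbers on the panels without moving any of them, so I have no reason to add a digestion series and a model fit.

That leaves a short job:

1. I'll check the stock concentrations and pipetting volumes, so that α and β2 are constant and the four β3a doses are what the tubes say.

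2. I'll inject all four groups from the one oocyte batch and give them the same time to express.

3. I'll record inside-out patches with the same solutions and voltage protocol, leaving enough time after repolarization to show the slow β3a tail.

4. I'll choose a representative trace from each group and display them on a common time scale.

5. I'll label each panel with its injected β2:β3a cRNA ratio, and write in the legend that β3a content increases from left to right.

The 1:4 trace goes on the far left and the 1:24 trace on the far right, in the order the mixes were made.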